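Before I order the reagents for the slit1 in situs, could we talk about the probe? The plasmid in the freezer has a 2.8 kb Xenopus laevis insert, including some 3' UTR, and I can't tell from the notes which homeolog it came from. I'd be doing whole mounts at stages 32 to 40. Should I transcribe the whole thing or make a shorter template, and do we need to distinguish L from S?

I'd transcribe the whole insert. A 2.8 kb DIG probe generally works well in whole mounts at those stages, and the length helps sensitivity. You needn't distinguish L from S just to see where slit1 is expressed. Homeolog coding regions are usually around 90% identical or more, so expect to detect both, though perhaps unequally.

First, send the plasmid for whole plasmid sequencing and compare it with both homeologs on Xenbase. That gives you its identity and orientation, so you can order the right polymerase and restriction enzyme. Cut at the 5' end of the insert for antisense, avoiding enzymes that leave 3' overhangs, and transcribe 1 µg for two hours at 37°C. Treat with DNase, clean up, and check the RNA on a gel.

Hybridize overnight at 60°C in 50% formamide buffer with 0.5 to 1 µg/ml probe. Include a sense control and a probe you trust, ideally shh, since it marks the floor plate, where you'd also expect slit1. Penetration gets harder toward stage 40, so try 10 µg/ml proteinase K for 10, 15 and 20 minutes on a few embryos. Puncturing the brain ventricle reduces trapped probe, which can look deceptively like neural signal.

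If staining is weak or dirty while the positive control looks good, amplify 800 to 1,000 bp of coding sequence with a T7 promoter on the reverse primer. The shorter probe penetrates better and drops any UTR repeats, and the primers are cheap enough to order now. For deep brain or retinal expression at stage 40, hybridizing on sections is the better fallback.

The homeologs matter if you plan to knock down only one or claim that their patterns differ. In that case, check the Xenbase RNA-seq profiles to see whether one dominates, then make probes from the most divergent parts of each 3' UTR. If you only need relative levels, homeolog-specific RT-qPCR on dissected heads is easier.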